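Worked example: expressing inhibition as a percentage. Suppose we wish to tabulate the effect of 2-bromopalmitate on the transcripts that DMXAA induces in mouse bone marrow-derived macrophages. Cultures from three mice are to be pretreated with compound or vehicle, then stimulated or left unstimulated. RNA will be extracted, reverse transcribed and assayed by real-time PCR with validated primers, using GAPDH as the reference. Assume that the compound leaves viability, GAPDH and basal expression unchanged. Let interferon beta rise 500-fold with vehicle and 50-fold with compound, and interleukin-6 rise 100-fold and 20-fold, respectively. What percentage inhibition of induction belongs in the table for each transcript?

Real-time PCR gives each transcript's abundance relative to GAPDH, expressed here as a multiple of the unstimulated level. An uninduced transcript therefore reads 1, and the induced portion is the fold change minus 1. Since the compound alters neither GAPDH nor basal expression, both treatments share this baseline.

2-Bromopalmitate affects many proteins, so might it be damping signalling beyond STING? That would matter if we were assigning a mechanism. The table records only how much induction is lost, which is the same whichever proteins are responsible.

Percentage inhibition is 100 × [1 − (fold with compound − 1)/(fold with vehicle − 1)].

For interferon beta, this gives 100 × (1 − 49/499) = 90.2%.

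For interleukin-6, it gives 100 × (1 − 19/99) = 80.8%.

In practice, we calculate this for each mouse and report the mean and spread. The entries are about **90% for interferon beta** and **81% for interleukin-6**.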